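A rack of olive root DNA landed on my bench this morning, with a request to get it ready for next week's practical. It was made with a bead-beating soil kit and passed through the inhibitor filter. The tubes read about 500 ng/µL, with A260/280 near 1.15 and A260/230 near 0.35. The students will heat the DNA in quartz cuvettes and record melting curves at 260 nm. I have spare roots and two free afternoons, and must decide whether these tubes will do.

Most people would first repurify anything with these ratios. I would hold off if this were endpoint PCR for a short, multicopy target, because ultraviolet-absorbing contaminants often leave polymerase working after inhibitor removal and dilution. But the students are measuring absorbance itself. The contaminants contribute directly to their signal, and dilution reduces the DNA just as much. The ratios are therefore a fair reason to reject these tubes. I will repurify or re-extract, look for A260/280 near 1.8 and A260/230 near 2.0, and only then set the concentration from A260.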